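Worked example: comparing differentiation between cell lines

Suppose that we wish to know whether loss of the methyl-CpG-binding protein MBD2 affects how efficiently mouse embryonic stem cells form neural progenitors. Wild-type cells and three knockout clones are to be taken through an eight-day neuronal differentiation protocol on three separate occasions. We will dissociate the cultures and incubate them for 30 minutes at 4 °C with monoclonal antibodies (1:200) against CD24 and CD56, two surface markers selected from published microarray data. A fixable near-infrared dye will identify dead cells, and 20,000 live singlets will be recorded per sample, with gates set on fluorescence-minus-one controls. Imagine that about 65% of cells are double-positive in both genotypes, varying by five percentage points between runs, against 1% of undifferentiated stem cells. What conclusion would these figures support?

The double-positive fraction depends both on what the cells have become and on what handling does to their surfaces. Dissociation is the step most able to interfere, because trypsin can cleave CD56 and vigorous pipetting can destroy fragile cells. To conceal a real difference, however, it would have to remove positives preferentially from the better-differentiating genotype, by about the right amount in every run. That is unlikely with identical handling and 65% still staining. The later steps are milder. Thirty minutes at 4 °C limits antibody internalisation and allows no change of fate, while the amine-reactive dye labels live surfaces only lightly. Fluorescence-minus-one controls account for spectral spread, and the 1% in stem cells argues against widespread nonspecific binding.

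A second concern is that markers selected from RNA data might not identify neural cells at the protein level. CD24 occurs in several lineages, and CD56 is present on neurons and some non-neural cells as well as progenitors. Nevertheless, both are established surface proteins of the developing neural lineage, the culture is being directed towards that lineage, and the pair clearly separates differentiated from starting cells. A false match would require the knockouts to replace missing progenitors with a similar number of other double-positive cells in all three clones. Nothing here suggests that, although the markers cannot establish how well the cells will subsequently mature.

The figures support the conclusion that MBD2 is not required for efficient formation of CD24/CD56 double-positive neural progenitors under this protocol. Both genotypes reach about two-thirds of live cells by day eight, making a large defect unlikely, although a difference of around five percentage points could be missed. Absolute cell yield, the speed of differentiation and later neuronal maturation are separate questions that this endpoint does not measure.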